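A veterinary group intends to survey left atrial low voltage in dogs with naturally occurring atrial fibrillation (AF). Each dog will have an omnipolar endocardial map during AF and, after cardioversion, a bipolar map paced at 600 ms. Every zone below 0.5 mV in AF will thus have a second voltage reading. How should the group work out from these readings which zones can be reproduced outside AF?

The natural first move is to reject zones whose second reading is normal. But between the readings, fibrillation stops and activation also slows.

Write a zone's paced voltage at cycle length T as V(T), and let r = V(250)/V(600). The zone is normal at 600 ms yet low at 250 ms whenever

0.5 mV ≤ V(600) < (0.5 mV)/r.

For vanishing zones in human persistent AF, r is roughly one half, which puts this window at about 0.5 to 1 mV. The canine value needs measuring, and a single paced rate cannot supply it.

So record both rates with the same catheter, settings and pacing site, using beats captured 1:1. Three classes follow: fixed if V(600) is low, functional if only V(250) is low, and unconfirmed if neither is.

In a few dogs, also measure sites normal in AF with similar V(600). If they fall as far as the vanished zones, suspect a general rate effect and rethink the cut-off. If mainly the zones turn low, retain the classes and report functional zones separately as rate-dependent, without inferring fibrosis.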